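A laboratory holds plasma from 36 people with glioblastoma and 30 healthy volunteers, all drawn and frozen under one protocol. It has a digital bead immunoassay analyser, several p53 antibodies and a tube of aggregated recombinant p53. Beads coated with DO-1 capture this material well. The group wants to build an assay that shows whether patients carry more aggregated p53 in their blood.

A bead lights up when it holds something that binds both antibodies. At low occupancy, roughly,

signal = blank + aA + nN + uU,

where A, N and U are the concentrations of aggregates, native oligomers and unfolded monomers, and each coefficient describes how well the pair detects that form.

Detecting with DO-1 removes u, because capture occupies a monomer's only site. However, p53 normally forms dimers and tetramers, which have sites to spare. After blank subtraction, the ratio between groups is

(aA + nN) in patients / (aA + nN) in controls.

If nN is large and similar in both, this approaches one. That is probably why controls read high with this pair. Recombinant aggregates reveal mainly a, so they favour DO-1 without exposing its weakness.

The remedy is to shrink n, even at some cost to a. PAb240 does this because its epitope is buried until p53 unfolds. The procedure follows.

1. Keep DO-1 capture, and compare biotinylated DO-1 and PAb240 on at least ten patients and ten controls.
2. Bath-sonicate 20 µL plasma in ice water for five minutes and add 80 µL diluent. Capture for 30 minutes at 30°C. Apply 0.3 µg/mL detector, then 150 pM streptavidin-β-galactosidase, for ten minutes each, washing after every step.
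3. Choose the detector that separates the groups and leaves controls near the blank, even if it is several times dimmer. Then tune concentrations by signal-to-blank ratio and dynamic range.
4. Because recombinant aggregates vary, use them only as positive controls. Calibrate with equal amounts of both PEG-spaced epitope peptides coupled to 15 nm carboxylated silica using EDC and sulfo-NHS. Fit a four-parameter logistic with 1/y² weighting, report particle equivalents, and derive the detection limit from the blank mean plus 2.5 standard deviations.
5. Check separation after normalising to total protein, investigate extreme readings for anti-mouse antibodies, and validate any cutoff independently.

With PAb240, u is no longer zero. Confirm aggregates by pull-down and super-resolution imaging with the same pair, comparing cluster sizes against denatured monomer.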